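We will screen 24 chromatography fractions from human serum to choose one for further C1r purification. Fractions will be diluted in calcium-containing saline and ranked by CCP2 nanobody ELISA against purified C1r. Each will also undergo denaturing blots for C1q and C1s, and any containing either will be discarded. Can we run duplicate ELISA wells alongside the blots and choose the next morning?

Your schedule assumes that a single binding assay can rank samples whose target may have different partners. Where partners obstruct the probe, a rich sample can rank as a poor one. These nanobodies can miss C1r in serum, probably because the C1 complex hides their epitopes, which is why total serum measurements need 5 mM EDTA. Any of your fractions carrying intact C1 may well read low.

However, that requires C1q and C1s, and your blots will find them whether assembled or not. Every fraction liable to this error is rejected regardless of its ELISA value. Correcting those values could not change your choice, and you are not calculating overall recovery.

I support the schedule and the diluent as written. Run duplicates within the standard curve, apply the blot exclusions, and take the highest remaining fraction forward.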